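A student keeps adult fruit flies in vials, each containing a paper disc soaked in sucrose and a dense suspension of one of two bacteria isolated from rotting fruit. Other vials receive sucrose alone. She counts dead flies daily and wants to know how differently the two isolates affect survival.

1. What is wrong with the usual comparison against sucrose alone?

Only controls have clean liquid, so excess deaths may combine infection with water restriction.

2. Won't that affect both isolates equally?

It may not. In mosquitoes, water can add days with a harsh strain but over a week with a mild one. That evidence is thin, and flies need their own check.

3. What should she do?

She should give every treatment separate sterile water throughout, keep matched vials without it, and compare each isolate's gain: median survival with water minus median survival without.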